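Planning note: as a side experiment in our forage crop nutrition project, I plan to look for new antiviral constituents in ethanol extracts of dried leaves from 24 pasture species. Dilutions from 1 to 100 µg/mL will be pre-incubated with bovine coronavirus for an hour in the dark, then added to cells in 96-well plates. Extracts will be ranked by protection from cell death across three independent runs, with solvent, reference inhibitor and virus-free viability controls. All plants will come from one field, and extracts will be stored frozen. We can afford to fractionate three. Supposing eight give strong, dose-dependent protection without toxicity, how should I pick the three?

My readout is cell survival after virus and extract have spent an hour together, so anything that inactivates the particles will score, whether or not it is new. The solvent and viability controls cover vehicle effects and toxicity, and the virus-free wells should expose direct interference with the viability signal. Three runs limit chance hits, while one field and frozen storage limit handling differences. The eight are probably real, but they could all owe their activity to the same familiar compounds.

Tannins are an obvious candidate. Several pasture legumes are rich in them, they extract into ethanol, and they bind viral surface proteins. Pre-incubation favors exactly that action, giving dose-dependent protection at concentrations that cells tolerate.

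Chlorophyll breakdown products could be even more widespread. Drying leaves and extracting them in ethanol can yield pheophorbides and related pigments, which enter viral envelopes and damage them when illuminated. The dark incubation reduces that concern, but it does not cover dosing and inspecting plates under ordinary light. I also recall that some of these pigments have activity without deliberate illumination, though results differ between labs and I am unsure how much persists in true darkness. I cannot dismiss them for an enveloped virus.

Ranking by potency could thus amount to ranking by tannin or pigment content, and choosing three unrelated plants would not avoid pigments common to all leaves. Measuring those compounds would show that they are present, but removing them tests whether they explain the protection. Small cartridge cleanups on eight extracts cost far less than one wasted fractionation. They may also remove an interesting compound, a loss I can accept with only three places.

Taking the three most potent crude extracts carries a substantial risk of rediscovering known compounds. I will pass all eight through polyamide to deplete tannins and a pigment-retaining cartridge to deplete chlorophyll derivatives, then retest them beside the originals at equal starting-extract equivalents. I will fractionate the three that retain the strongest protection, or fewer if fewer remain active.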